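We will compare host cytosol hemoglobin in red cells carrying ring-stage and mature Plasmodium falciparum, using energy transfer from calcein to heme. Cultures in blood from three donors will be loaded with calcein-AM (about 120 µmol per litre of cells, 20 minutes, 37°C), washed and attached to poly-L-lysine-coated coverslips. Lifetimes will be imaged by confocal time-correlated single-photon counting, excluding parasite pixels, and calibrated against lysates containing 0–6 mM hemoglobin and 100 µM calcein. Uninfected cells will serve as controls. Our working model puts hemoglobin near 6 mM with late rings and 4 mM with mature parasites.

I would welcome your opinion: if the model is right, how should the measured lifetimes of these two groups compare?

If your comparison misled you despite good controls, I would first suspect dye loading, since lysates at a fixed 100 µM cannot reveal calcein self-quenching. But 120 µmol per litre of cells is only roughly 170 µM in cell water, putting molecules about 20 nm apart, well beyond a transfer radius of around 5 nm. Self-quenching needs millimolar dye, so even severalfold loading differences would matter little beside 16–24 mM heme.

The other thing uninfected cells cannot reveal is light from weakly quenched calcein inside the parasite spilling into host pixels. This matters most in the thin rim around mature parasites and could exaggerate their lifetime. Confocal sectioning and a generous mask should limit it, and a nanosecond component is distinguishable from the much faster host decay. It would not reverse the predicted order.

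If your model is right, host cytosol lifetimes should be longer with mature parasites than with late rings, which should resemble uninfected cells. Losing a third of the heme acceptors slows energy transfer, lengthening the lifetime by very roughly 1.5- to 2-fold. Both groups should remain far below free calcein's 4 ns or so, and your lysate curve at 4 and 6 mM, fitted the same way, will give the expected values.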